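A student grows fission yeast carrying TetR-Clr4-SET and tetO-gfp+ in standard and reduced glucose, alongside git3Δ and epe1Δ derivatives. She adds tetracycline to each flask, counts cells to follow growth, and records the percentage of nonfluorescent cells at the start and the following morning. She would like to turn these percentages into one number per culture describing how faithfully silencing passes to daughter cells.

Consider how a late off cell arises. Let f be the initial off fraction, gated at the 99th percentile of GFP-negative cells. Among those cells, let w(s) be the share in chromatin state s, and r(s,n) the chance that a descendant remains off after n doublings. Assuming equal growth within a culture and no new silencing,

F(n) = f × Σ w(s) r(s,n).

Dividing gives

R = F(n)/f = Σ w(s) r(s,n).

The starting fraction cancels, but the starting mixture w remains. Differences in R therefore isolate inheritance, r, only when w and n are comparable. Small f also magnifies noise.

Comparable w cannot be assumed here. Unlike epe1Δ, git3Δ and low glucose weaken silencing before tetracycline, even though they lower Epe1 and increase native boundary spreading. Evidence for this is limited, so she should check directly.

The procedure follows. Compare whole pretreatment distributions with silenced wild-type and unsilenced controls. If they match, calculate R at equal doublings as well as hours, since slow growth reduces n. If they are shifted, report an initial silencing defect and leave inheritance unresolved.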